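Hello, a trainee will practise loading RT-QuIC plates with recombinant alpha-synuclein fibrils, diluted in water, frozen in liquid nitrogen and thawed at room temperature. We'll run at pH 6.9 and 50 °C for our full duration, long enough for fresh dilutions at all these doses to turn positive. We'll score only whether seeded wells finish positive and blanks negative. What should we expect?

Expect your storage step to affect timing, since handling can change a seed's activity without changing its amount. In water, these fibrils can seed markedly faster after one thaw and faster again after five, particularly when dilute, probably because they fragment. In CSF they show no obvious change, although CSF can itself speed or slow seeding, so quantitative work needs spikes into several donors' fluid and remains approximate.

All of that misleads you only when lag is converted into quantity. You are scoring the endpoint, and a well that rises early still counts as positive. With clean loading, seeded wells should be positive and blanks flat. Use the frozen dilutions and your usual booking.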